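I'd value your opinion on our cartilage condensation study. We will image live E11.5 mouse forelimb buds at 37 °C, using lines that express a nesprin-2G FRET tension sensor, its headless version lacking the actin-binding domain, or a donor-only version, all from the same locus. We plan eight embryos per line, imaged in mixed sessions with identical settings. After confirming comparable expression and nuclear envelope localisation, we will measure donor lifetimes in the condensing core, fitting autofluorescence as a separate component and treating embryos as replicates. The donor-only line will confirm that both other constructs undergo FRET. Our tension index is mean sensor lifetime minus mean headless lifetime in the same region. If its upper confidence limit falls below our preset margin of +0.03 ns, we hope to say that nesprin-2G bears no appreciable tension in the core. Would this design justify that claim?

Tension separates the fluorophores and lengthens the donor lifetime, so your index points the right way, and an upper confidence limit is the right tool for claiming that an effect is small. Noisy embryos would widen the interval and make your criterion harder to meet. Mixed sessions protect against instrument drift, fitting autofluorescence limits its pull on the lifetimes, and comparing the same region largely cancels differences in pH and refractive index.

The headless protein could have a slightly different unloaded lifetime, for instance if it packs differently and transfers less energy between neighbours. Comparable expression and localisation reduce that concern, although they do not remove it entirely.

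What would this sensor read if nesprin-2G were under load in your tissue? Nothing in the design tells you. The donor-only line shows that both constructs undergo FRET, but a sensor that reaches the envelope and fails to engage actin would pass that check too. So would one whose loaded molecules are heavily outnumbered by idle ones. For illustration, if a working load lengthens the lifetime by 0.2 ns and a tenth of the molecules carry it, the mean shifts by about 0.02 ns. With precise measurements, you would meet your criterion while those molecules were transmitting real force. A poorly coupled sensor would meet it whatever the native protein was doing, and more embryos would only make that misleading result look firmer.

As it stands, then, the design supports a small lifetime difference, but I am confident it cannot establish an absence of appreciable tension, even though the core may truly be relaxed. I would add a positive control in the same limb buds, imaging a region expected to be loaded before and after acutely relaxing actomyosin, in both the sensor and headless lines. The sensor should start well over 0.03 ns above headless and fall to meet it, which would test both its response and your zero. If it does, a null in the core would justify saying that average tension there is below a demonstrated detection limit.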